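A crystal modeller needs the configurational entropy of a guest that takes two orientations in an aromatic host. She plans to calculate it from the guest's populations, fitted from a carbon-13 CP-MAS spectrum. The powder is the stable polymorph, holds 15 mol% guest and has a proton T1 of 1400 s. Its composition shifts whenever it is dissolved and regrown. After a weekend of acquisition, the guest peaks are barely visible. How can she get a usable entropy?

Ball-mill the powder dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes, then reacquire. The entropy, −RΣp ln p, requires reliable populations p. With recycle delay d, fixed-time sensitivity follows [1 − exp(−d/T1)]/√d, whose maximum, near 1.3 T1, scales as 1/√T1. Paramagnetic milling can bring T1 to about a second without dissolving anything, gaining over thirtyfold, whereas another weekend gains only √2. Evidence is limited, so remeasure T1, confirm the polymorph by diffraction, and check the populations independently on untreated material before calculating the entropy.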